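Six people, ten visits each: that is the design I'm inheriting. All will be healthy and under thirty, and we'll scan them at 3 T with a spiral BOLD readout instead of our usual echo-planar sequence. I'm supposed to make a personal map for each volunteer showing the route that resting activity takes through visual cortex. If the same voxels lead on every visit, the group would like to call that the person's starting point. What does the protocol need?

Ten visits will tell me whether the lags are repeatable, but stable vessels would give repeatable lags too. A spiral readout still measures BOLD, which trails neurons by seconds, with a delay that varies by region. In healthy adults, driving all of visual cortex at once yields a lag pattern resembling the resting one. Response timing can therefore supply much of my "route" with nothing traveling along it. I can't rely on global signal regression either, since lags within resting networks modestly track global-signal lags.

The essential addition is a run in which I know the input is synchronous. Results differ between labs, so I need that comparison in these six people.

1. I'll smooth both kinds of run by 8 mm. I'll detrend the resting data, filter to 0.01–0.1 Hz and upsample to 0.18 s.
2. I'll cross-correlate each voxel with the gray matter mean over ±5.8 s and record the peak's lag, starting with a threshold of r > 0.3.
3. Each volunteer will watch a wide-field checkerboard reversing at 6 Hz, for ten cycles of 6 s on and 24 s off.
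4. I'll define the activated region at familywise p < 0.001, with clusters over 10 voxels, and map task lags against its mean time course.
5. Inside that region, I'll subtract each map's mean, correlate the maps and compare their spread in seconds. Agreement is weaker at region edges.

Different patterns, or much larger resting lags, would give me reason to consider transport or neural timing. A match wouldn't settle whether response timing outweighs blood transport at rest, because both may follow the same anatomy, but it would undercut the starting-point claim either way.

I'm adding the five-minute checkerboard run to each visit. I expect a correlation of roughly 0.6. If I get that with similar lag sizes, I'll deliver personal BOLD timing maps, name vascular response timing as a plausible main explanation, and mark no neural starting points.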